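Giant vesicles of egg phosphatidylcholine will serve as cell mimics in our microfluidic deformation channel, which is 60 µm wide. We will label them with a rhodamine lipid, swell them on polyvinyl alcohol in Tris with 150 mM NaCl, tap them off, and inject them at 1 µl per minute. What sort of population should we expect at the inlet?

The device takes particles singly, yet nothing in this harvest separates them. Jarring a surface tends to release material in whatever grouping it grew, and that grouping can change with the solution.

DOPC grows as distinct spheres in weak buffer, but at this salinity it forms close-packed, attached domes that tapping dislodges in clumps. I suspect egg lipid will do likewise, although that needs checking. If so, expect bunches that block the inlet or pass for oversized vesicles.

I recommend a thin deposit, initially 1.3 µg/cm², harvested from 1 ml of buffer by gently pipetting 200 µl just above the film. Neither tap nor sonicate that chamber. Before connecting the device, tally single, clustered and defective vesicles from it and from a tapped twin, and use whichever method supplies more intact singles.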